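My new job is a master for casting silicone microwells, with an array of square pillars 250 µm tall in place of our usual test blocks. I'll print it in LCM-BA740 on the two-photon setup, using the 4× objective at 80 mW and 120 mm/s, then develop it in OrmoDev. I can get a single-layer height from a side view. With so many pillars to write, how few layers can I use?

The usual shortcut is to divide pillar height by single-layer height, but that gives far too few layers. For blocks in this resin and setup, a lone layer can overstate usable spacing about fivefold, and my pillars are simply small blocks. Spaced too widely, they'd develop stunted, distorted or absent, and turning up the laser wouldn't save them.

I'll start at 30 µm, with a tighter set alongside, and measure the developed pillars from the side. The master gets the widest spacing that leaves them intact and near 250 µm.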